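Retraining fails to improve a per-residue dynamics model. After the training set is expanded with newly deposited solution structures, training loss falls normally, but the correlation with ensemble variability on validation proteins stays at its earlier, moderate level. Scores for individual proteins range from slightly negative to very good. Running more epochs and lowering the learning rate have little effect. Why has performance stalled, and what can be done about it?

Most likely, the model has reached the limit set by its labels. NMR ensemble spread reflects restraint density, refinement protocol and conformer selection as well as motion. More depositions supply more of the same imperfect target, and further optimisation cannot remove noise from the validation labels. For small proteins, a median Spearman correlation around 0.7 is excellent even with the structure known.

The quickest test is to find proteins with independently determined ensembles and correlate their variability profiles. If they agree with each other little better than with the model, there is little room to improve on this benchmark.

The causes to consider, likeliest first, are these:

- The labels are unreliable. Check whether poor scorers have few restraints or implausibly tight bundles, then filter or downweight by quality criteria applied to every entry. Normalising log RMSD within each protein also stops loose ensembles dominating the loss.
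- The model has mainly learned to find loops, which alone earns a moderate correlation. Score predicted secondary structure as helix = 1, strand = 2, coil = 3, and compare its per-protein correlations with the model's using a paired Wilcoxon test. If the model does no better, try training on the variation left after subtracting each class's mean.
- Superposition is distorting the target. A global fit can make a rigid domain look mobile because of a hinge or long tail. Inspect the ten worst proteins, and recompute using domain cores or local distance variation.
- Some proteins offer little variation to predict. A uniformly rigid protein can score near zero despite small errors, while disordered tails make high correlations easy. Plot each protein's score against its RMSD range, and report results with and without tails.
- The inputs lack the necessary information. If failures cluster among complexes, metal-binding proteins or disulfide-rich peptides, add structural contacts and binding context, or narrow the model's scope.

Also cluster the sequences at about 30% identity, since the new entries may mostly repeat existing families. Keep whole clusters out for validation, and train on 25%, 50% and 100% of the rest. A flat curve indicates that more of the same data will not help.

If cleaning changes little, change the target. Chemical shifts in the BMRB give flexibility estimates for thousands of proteins through the random coil index, and the scarcer relaxation-derived order parameters make a good independent test of fast backbone motion.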